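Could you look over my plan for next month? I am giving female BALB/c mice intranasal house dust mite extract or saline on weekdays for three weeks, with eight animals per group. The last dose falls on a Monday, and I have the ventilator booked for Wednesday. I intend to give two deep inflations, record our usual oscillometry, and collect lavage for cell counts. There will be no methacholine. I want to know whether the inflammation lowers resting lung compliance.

Keep Wednesday, but add a full-range pressure–volume loop from degassed lungs and make its compliance, C, your primary outcome. In this model, expect C to be about 35% lower, while oscillometric compliance falls only about 3%. Eight mice per group should be ample for the first difference, whereas the second would take well over a hundred.

A partial loop will not rescue the plan. Even when it reaches 40 cmH₂O, it shows only about a 6% deficit. Degassing probably matters because it starts every lung at the same air volume, which a fixed pressure cannot do. Your deep inflations may also mask abnormalities.

Follow this order for each mouse.

1. Record oscillometry and any partial loops first, since degassing is terminal.
2. With the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes. Occlude the airway for another five so that the gas is absorbed.
3. Inflate slowly to 40 cmH₂O. The volume delivered is total lung capacity (TLC).
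4. Deflate to −10 cmH₂O. The air left is residual volume, and subtracting it from TLC gives vital capacity.
5. Calculate C = ΔV/ΔP on the straight part of the deflation limb, around 3–7 cmH₂O, with one window for all mice. Check this window and the degassing times against your instrument's settings.
6. Express the deflation volume at 10 cmH₂O as a percentage of TLC.
7. Rule out leaks and incomplete degassing, then collect the lavage.

TLC should be roughly a quarter lower in exposed mice, and C should fall as eosinophils rise. Avoid postponing the session, because about half the deficit is gone by day ten.

Name the maneuver beside every result, and do not describe unchanged oscillometry as normal compliance. A lower C could reflect fluid in the airspaces, so it does not establish stiffer tissue or remodeling.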